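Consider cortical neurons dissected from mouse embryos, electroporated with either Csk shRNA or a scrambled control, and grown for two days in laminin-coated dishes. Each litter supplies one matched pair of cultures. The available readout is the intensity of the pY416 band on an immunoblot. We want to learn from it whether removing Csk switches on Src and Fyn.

Write the control signal as M + I, where M comes from kinase at the plasma membrane and I from kinase elsewhere. Because Csk is recruited to that membrane, suppose its loss multiplies M by a factor f and leaves I alone.

The whole-lysate fold change is then (fM + I)/(M + I). When I greatly exceeds M, this stays near one despite substantial activation. Dividing by unchanged total kinase cannot help.

We therefore need to sample M. Biotinylate intact cells with a membrane-impermeable reagent, quench, lyse in Triton with phosphatase inhibitors, reserve input, and collect surface proteins on streptavidin. Some fraction c of the membrane kinase comes along. SDS lysis would break those associations and drive c toward zero.

Define R as pull-down pY416 over input pY416. For controls, R = cM/(M + I), and for knockdowns, R = cfM/(fM + I). Their quotient is f(M + I)/(fM + I), which approaches f when the input barely moves. Test the paired quotients against one.

This assumes constant recovery, so check total Src and Fyn on the beads. Dilution remains the probable explanation rather than a proven one, so inspect both signals separately.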